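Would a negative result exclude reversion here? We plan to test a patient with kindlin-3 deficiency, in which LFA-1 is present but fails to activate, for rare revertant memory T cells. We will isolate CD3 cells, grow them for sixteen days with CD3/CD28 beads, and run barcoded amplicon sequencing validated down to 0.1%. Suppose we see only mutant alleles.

Most people would question sensitivity, but your validated limit is ample for a population of a percent or two.

The difficulty is that you are inferring the makeup of a starting population from its descendants. Members that leave few offspring fade from view, however well they persisted originally.

If revertants start at 2% and stay undivided while everything else expands 100-fold, they finish near 0.02%, beneath your limit. You would call a mosaic patient negative.

In LFA-1 deficiency itself, limited evidence shows that revertant memory cells can fail to proliferate with CD3/CD28 or phytohemagglutinin while deficient cells flourish. For kindlin-3 I can only suspect this, and revertants might even be enriched if repair helps growth in culture. Either way, your result would describe only the line.

Sort naive and memory T cells from uncultured blood and sequence them directly, with no growth step after sorting. Comparison with day sixteen should reveal any shift, but base your conclusion about the patient on the uncultured cells.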